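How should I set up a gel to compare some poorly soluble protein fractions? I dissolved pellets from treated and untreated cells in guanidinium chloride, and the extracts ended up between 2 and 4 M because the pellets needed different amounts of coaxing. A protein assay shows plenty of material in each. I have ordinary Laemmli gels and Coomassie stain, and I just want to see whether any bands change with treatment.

Guanidinium precipitates dodecyl sulfate and upsets stacking, so an ordinary uninterrupted run is likely to give distorted lanes. You can still get readable bands without cleanup if you match the salt and pause to wash the wells.

First, bring every extract to about 3 M. For volume V at molarity C, add V(3 − C)/5 of 8 M guanidinium chloride to weaker extracts, or V(C/3 − 1) of water to stronger ones. Mix four volumes with one of 5× Laemmli buffer, boil, and promptly load equal protein amounts, allowing for the dilutions.

Run at 80 V until the wells contain precipitate and the dye has entered the stacking gel. Wait for both, or you may rinse away your sample. Switch off, flush the wells, replace the running buffer in the gel compartment, then finish and stain normally. Enough protein probably enters the gel early, leaving the deposit behind.

Evidence is limited and recovery is unmeasured, so check a known protein mixture with and without guanidinium in widely spaced lanes.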